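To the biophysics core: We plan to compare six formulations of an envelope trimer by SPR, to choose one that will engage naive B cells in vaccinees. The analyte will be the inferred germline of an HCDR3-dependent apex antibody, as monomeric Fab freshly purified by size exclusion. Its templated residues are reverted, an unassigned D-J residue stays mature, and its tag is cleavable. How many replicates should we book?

Avidity is the usual concern with trimers, but your monomeric Fab takes care of that. What affects the booking is that a reagent with one individual's history is being used to forecast a response across people. Whatever is peculiar to that individual enters every measurement alike, so replication cannot average it away.

Your unassigned residue comes from a lineage selected for binding, while vaccinees assemble their junctions independently. It may strengthen the signal, and a formulation could then pass very reproducibly without engaging typical precursors. The evidence is too thin to supply a correction factor.

Three independent runs are a reasonable start, but book them after settling the Fab. Search deep heavy-chain repertoires from several unexposed donors for long HCDR3s sharing your D motif, spacing and J-encoded end, with that one position left open. Count each clonotype once per donor and rank all twenty residues. The leader may be neither the mature residue nor the one that D encodes. Confirm that it stays ahead with each donor removed in turn, and flag sparse counts or a near tie as uncertain. Then send us Fab carrying the most frequent residue, even if you expect weaker binding.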